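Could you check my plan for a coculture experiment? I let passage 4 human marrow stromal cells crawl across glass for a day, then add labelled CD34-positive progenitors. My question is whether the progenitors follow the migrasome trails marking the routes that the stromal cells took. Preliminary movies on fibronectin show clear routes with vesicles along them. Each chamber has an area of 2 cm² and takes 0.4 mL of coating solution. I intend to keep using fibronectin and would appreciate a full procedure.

The usual approach is to coat with fibronectin because it supports migration. Its flaw appears when the goal is the highest migrasome count per cell: stromal cells also produce migrasomes by retracting their edges on the spot, and poly-L-lysine can then give more. Your question, however, concerns routes that cells have travelled. Networks around stationary cells offer no such route to follow, so go ahead with fibronectin.

1. Coat at 5 µg/cm². Each chamber needs 10 µg, which is 0.4 mL at 25 µg/mL. Keep the incubation and rinsing that worked for your preliminary movies.
2. Seed the stromal cells in low-glucose DMEM with 10% fetal calf serum, staying within passages 3–5. Use few enough that their paths seldom cross.
3. Record their movement at saved stage positions, so that you can assign every trail to a known route.
4. Add the progenitors gently at about 24 hours. Avoid waiting several days for richer trails, because migrasomes increasingly detach with time.
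5. Film the same fields often enough to follow individual progenitors. Include a coated chamber without stromal cells to show how they move on fibronectin alone.
6. Fix with paraformaldehyde, stain with fluorescent wheat germ agglutinin and revisit those positions. Map migrasomes along fibres, at forks and at ends, noting free ones separately.
7. Check a sample for TSPAN4, since the lectin also labels other membranes.
8. Compare how far progenitors travel along real trails with how far they travel along outlines of the same shape placed on nearby empty glass, at similar distances from stromal cells. Repeat in three independent experiments and examine each separately.

If the progenitors do favour the trails, remember that fibres and deposited matrix lie there too. Attributing the behaviour specifically to migrasomes would take further work.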